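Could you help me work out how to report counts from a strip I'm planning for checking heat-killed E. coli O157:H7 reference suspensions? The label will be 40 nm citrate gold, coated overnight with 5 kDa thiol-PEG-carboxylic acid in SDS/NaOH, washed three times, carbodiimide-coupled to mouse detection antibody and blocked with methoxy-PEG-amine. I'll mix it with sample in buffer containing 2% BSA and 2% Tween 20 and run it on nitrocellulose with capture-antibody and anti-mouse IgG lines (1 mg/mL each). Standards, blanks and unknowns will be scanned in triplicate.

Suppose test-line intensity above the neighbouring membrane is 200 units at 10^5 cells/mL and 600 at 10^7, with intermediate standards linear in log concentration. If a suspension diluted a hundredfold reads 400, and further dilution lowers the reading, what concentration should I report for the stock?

Your standards rise by 400 units over two decades, or 200 units per tenfold increase. A reading of 400 therefore lies one decade above 10^5, corresponding to 10^6 cells/mL in the diluted sample.

The main threat to that interpolation is the high-dose hook effect. Excess O157 antigen can occupy the gold conjugate and capture line separately, so a very concentrated sample can give a middling signal. On that side of the curve, however, further dilution would raise the reading. Yours falls, which places it on the ordinary rising branch.

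Nonspecific retention of gold could also add signal, but it would take about 60 extra units in the unknown alone to cause even a twofold error. Washed, PEG-coated and blocked particles running in BSA and Tween should stick very little, and any background from the conjugate is shared by the standards and visible in the blanks.

The strip also responds to antigen rather than intact cells, and heating can release lipopolysaccharide that travels through nitrocellulose more readily than whole bacteria. That could matter if you compared live standards with killed unknowns. With standards of the same strain, killed and stored in the same way, the effect should largely cancel.

Multiplying by the hundredfold dilution, report the stock as approximately 1 × 10^8 cells/mL, expressed as cell equivalents against your heat-killed standards. No further correction is needed for mixing with running buffer, provided that standards and unknowns are mixed in the same proportions.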